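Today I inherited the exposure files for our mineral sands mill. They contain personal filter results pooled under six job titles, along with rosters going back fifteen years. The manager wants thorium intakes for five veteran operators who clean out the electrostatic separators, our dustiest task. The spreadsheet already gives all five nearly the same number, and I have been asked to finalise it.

Before signing anything, I need thorium measured in these five people. Their numbers agree because they share a job average. Actual intakes could be several times higher and far apart.

I'll request repeat 24-hour urines by ICP-MS, with unexposed controls for diet, provided the expected excretion clears both background and detection limits. Lung counting needs roughly 10–30 Bq, so it may not work for everyone.

For each operator I'll model 1 Bq/day across their service, using current ICRP biokinetics, Type S, nose breathing and our measured particle size. Net measurement divided by the model's prediction gives daily intake. If the model says 0.2 mBq/day, a net 0.4 would mean 2 Bq/day. That is a career average, so I must compare it with career air records, and rerun it with other sizes and dissolution rates.

I also shouldn't assume that our sampler catches coarse grains, that one title means one exposure, or that shovelling is light work. It probably warrants 1.7 m³/h. Persistent gaps mean investigating and reassessing individuals, without applying their ratio to the whole mill.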